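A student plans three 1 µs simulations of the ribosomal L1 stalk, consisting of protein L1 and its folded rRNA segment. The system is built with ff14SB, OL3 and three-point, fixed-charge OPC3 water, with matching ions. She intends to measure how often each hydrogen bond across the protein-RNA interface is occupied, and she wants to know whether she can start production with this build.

Question 1. When does water choice threaten a simulation of this kind?

Answer. Polarizable O3P, also called OPC3-pol, disorganizes some RNA-bound proteins within hundreds of nanoseconds when paired with ff19SB/OL3. Four-point OPC causes a different problem. It disrupts some intricate RNA folds in microsecond runs, and in the L1 stalk it breaks much of the interface even before the RNA fold, with either ff14SB or ff19SB.

Question 2. Does either problem call for rebuilding her system?

Answer. No, because her water is nonpolarizable OPC3. Despite the similar names, it is a different model from both OPC3-pol and OPC. Like SPC/E, it largely preserves the interface and RNA fold of the L1 stalk, which are the structures her measurement depends on.

Question 3. How should she proceed?

Answer. She should equilibrate normally and follow native protein, interface and RNA tertiary contacts to the last frame, as in any long run. Each occupancy is the fraction of production frames in which that hydrogen bond is present. She can keep OPC3 and launch all three simulations.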